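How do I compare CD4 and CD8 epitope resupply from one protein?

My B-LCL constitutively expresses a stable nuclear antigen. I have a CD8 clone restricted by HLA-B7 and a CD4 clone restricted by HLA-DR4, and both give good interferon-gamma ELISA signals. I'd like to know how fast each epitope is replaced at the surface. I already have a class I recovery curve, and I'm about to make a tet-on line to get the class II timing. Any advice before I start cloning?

Best answer: Your current line can give you both curves. With tet-on, class II recognition of a stable nuclear antigen can trail induction by days as protein builds up, making resupply look misleadingly slow.

Acid strip both epitopes instead. Class II's reputation for resistance comes from washes lasting a few minutes. After a PBS rinse, give the cells **20 minutes on ice in 0.131 M citric acid/0.066 M Na2HPO4, pH 3.1**. This can eliminate recognition by both clones and leave cells able to present again.

Flood with complete medium, wash several times and return them to culture beside untreated cells. Collect both at time zero, through day one and over the following days. Fix each collection (1% paraformaldehyde, then 0.2 M glycine, 10 minutes each, then wash), or recovery will continue during your assay.

For each clone, subtract the antigen-negative signal and divide stripped by untreated, keeping responses below saturation. Only a handful of class II epitopes support this approach, so check viability and peptide-pulsed targets, and adjust exposure if time zero shows much recognition.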